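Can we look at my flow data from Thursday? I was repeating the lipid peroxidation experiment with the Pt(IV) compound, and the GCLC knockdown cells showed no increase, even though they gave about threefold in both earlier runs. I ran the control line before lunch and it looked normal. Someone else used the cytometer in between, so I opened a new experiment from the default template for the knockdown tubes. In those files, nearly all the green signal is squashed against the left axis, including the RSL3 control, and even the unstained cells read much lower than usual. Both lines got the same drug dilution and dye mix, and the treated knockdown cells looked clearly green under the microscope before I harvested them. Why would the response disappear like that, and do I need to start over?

The default template almost certainly loaded a lower green detector voltage or gain, which explains why even the unstained cells dropped. You probably only need to repeat Thursday's experiment.

1. Compare voltages and compensation in the morning and afternoon FCS files.
2. If only compensation or display scaling differs, correct it and reanalyse.
3. If the voltage was lower, exclude the knockdown files, because rescaling can't recover signal lost in the noise. Your earlier runs still stand.
4. If everything matches, run QC beads to check the laser and fluidics.

Repeat both lines together with fresh cells, since the dye keeps oxidising in stored samples. Save the morning settings as a named template, and check that unstained cells are on scale and RSL3 gives a clear shift before recording.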